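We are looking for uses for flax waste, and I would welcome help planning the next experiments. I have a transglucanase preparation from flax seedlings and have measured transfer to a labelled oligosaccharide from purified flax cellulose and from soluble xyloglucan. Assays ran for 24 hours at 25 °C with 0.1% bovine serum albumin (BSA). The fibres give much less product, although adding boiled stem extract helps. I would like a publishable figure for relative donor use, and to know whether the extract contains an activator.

The standard move is to divide the two rates from your shared mix, but 0.1% BSA can selectively suppress the fibre result by leaving surfaces unblocked. Enzyme probably adsorbs there and reaches few chains. About 3% BSA can raise cellulose activity strongly while hardly altering soluble activity. Evidence across enzymes is thin, so the first three steps matter most.

1. Prepare mixes containing 0, 0.1, 0.5, 1, 3, 5 and 10% BSA (w/v). Hold the loading at about 20 µl for every 20 mg of fibre.

2. Put xyloglucan through that series too. Improvement on fibre alone implicates the surface, whereas improvement on both suggests a more stable enzyme.

3. Measure retention at each dose. Incubate enzyme with fibre overnight in a humid chamber, omitting acceptor, then elute in buffer for roughly six hours and assay on xyloglucan. Calculate recovery as eluate activity divided by the activity of an identically processed sample that never met fibre. Better recovery at higher doses supports adsorption.

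4. Calculate your donor ratio at the smallest dose that brings fibre activity close to its maximum, and publish that dose. A ratio that is still drifting cannot be called a preference.

5. Examine accessibility by titrating both untreated fibre and fibre pretreated with 6 M NaOH and thoroughly washed. Alkali converts cellulose I to cellulose II and can raise activity around tenfold, so report both. Leftover hemicellulose coatings can cut activity by half or more.

6. Retest your extract on top of high BSA, because any added protein might just block adsorption. Stimulation that survives suggests an additional effect, though it would not identify the cause.

Keep temperature fixed and state it, since the two donors may have different optima. Your final figure will describe these assay conditions. It will not establish intrinsic specificity, and cellulose's share of the activity in living flax walls could be considerably lower.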